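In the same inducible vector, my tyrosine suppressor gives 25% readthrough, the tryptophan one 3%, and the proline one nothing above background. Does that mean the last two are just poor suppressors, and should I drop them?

No, I wouldn't drop them yet. Readthrough depends on charging and processing as well as decoding, and charging is my first suspect. Tryptophanyl- and prolyl-tRNA synthetases generally recognize the anticodon you changed, while tyrosine tRNAs tolerate conversion better. I'd check these in order:

1. Test for poor charging with an acid-urea northern, running each sample beside a deacylated aliquot. If the tRNA is mature but uncharged, try overexpressing its synthetase or using a variant adapted to the new anticodon.

2. Look for poor processing or instability on the same blot. If you see precursors or little tRNA, try native flanking sequences or another isodecoder, since a shared vector doesn't guarantee equal levels. If the precursors retain a transcribed operator at the 5' end, which can inactivate a suppressor in E. coli, try a hammerhead ribozyme that cleaves immediately before the tRNA's first nucleotide.

3. If it is abundant and charged, suspect weak decoding. Try a published optimized suppressor, especially for proline, whose anticodon loop and stem often need further changes.

Compare all three at the same reporter site, and include sense tryptophan and proline controls there. Do this first if your readout is fluorescence or activity, because proline could inactivate the protein despite good readthrough. A western for full-length product would also reveal that.

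A reproducible 3% may already be useful, but confirm the residue by mass spectrometry, since the E. coli tryptophan amber suppressor also inserts glutamine. I'd shelve the proline construct only if its sense control works and one redesign still gives nothing.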